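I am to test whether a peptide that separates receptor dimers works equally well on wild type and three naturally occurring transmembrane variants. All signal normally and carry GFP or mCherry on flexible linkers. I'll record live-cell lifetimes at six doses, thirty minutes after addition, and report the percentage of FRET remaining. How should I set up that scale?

A scale needs a zero, and I could either measure it or dictate it. Dictating part of a model makes the rest rearrange itself around my choice. Memory researchers who decide in advance how many spots in a picture attract recalled dots can get those spots in the wrong places, because the fit must honour their count.

If I dictated the wild-type donor lifetime as zero FRET, the apparent drug response would do the rearranging. A variant with a longer baseline would reach zero with dimers still present. One with a shorter baseline would seem resistant even when fully separated.

Baselines really can differ by an entire FRET effect after one distant substitution, despite normal signalling, and the reason is unknown. So each variant gets its own zero. Every session I'll transfect all four both as donor alone and with matching acceptor. I'll calculate efficiencies from amplitude-weighted membrane lifetimes against each variant's own donor-only cells, and only then express them as percentages of that variant's untreated value.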